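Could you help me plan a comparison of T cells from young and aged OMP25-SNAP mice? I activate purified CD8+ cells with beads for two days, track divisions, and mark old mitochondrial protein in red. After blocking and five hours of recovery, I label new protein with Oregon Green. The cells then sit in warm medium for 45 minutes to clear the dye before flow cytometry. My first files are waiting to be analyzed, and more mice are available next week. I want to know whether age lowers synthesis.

The change that matters most is to read the cells before those 45 warm minutes. During that interval, mitophagy moves labeled protein into lysosomes, and some cells dim much faster than others, especially those with little old label. Any age difference in your existing files could reflect either production or removal. Giving both ages the same wait does not separate the two.

Next week, proceed this way.

1. Keep your red labeling, block and recovery. Apply SNAP-Cell Oregon Green at 5 µM for 30 minutes at 37°C. Include cells without the tag and cells blocked just before staining.
2. Move straight to two or three washes in chilled buffer, with five-minute spins at 4°C.
3. Run one portion immediately from ice, keeping essential antibody staining short and cold. Base your age comparison on this reading. It is the closest you can get to synthesis here, although earlier turnover still affects it.
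4. Without delay, divide the remainder between 20 nM bafilomycin A and vehicle at 37°C, and sample at 30, 60 and 120 minutes. Include two hours of 1 µM CCCP as a positive control for loss.
5. Match subsets by division count and red intensity. Subtract each time point's tag-negative median from the subset's green median to obtain S(t). Report S(0) and the retained fraction, S(t)/S(0).

A lower S(0) in aged cells would support reduced synthesis. Equal starting values followed by faster, bafilomycin-sensitive fading would point to greater clearance. The drug may protect only partly, and fading can mean either quenching or degradation.

Try the washes beforehand, since the cold handling rests on reasoning more than testing. If tagged cells do not stand well clear of both staining controls, increase washing or lower the dye concentration. Should you still need warmth, use the minimum that removes background and verify similar retention across your subsets and ages.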